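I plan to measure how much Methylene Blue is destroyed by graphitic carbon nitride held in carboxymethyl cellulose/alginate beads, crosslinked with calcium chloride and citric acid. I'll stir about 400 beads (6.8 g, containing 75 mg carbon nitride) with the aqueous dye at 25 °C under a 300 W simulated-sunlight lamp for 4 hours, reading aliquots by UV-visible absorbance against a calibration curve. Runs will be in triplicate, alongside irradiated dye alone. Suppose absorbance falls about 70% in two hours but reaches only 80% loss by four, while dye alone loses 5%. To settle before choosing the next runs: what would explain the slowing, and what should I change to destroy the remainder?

The obvious reading is that photocatalysis slows as dye runs out. However, Methylene Blue is cationic and both polymers are rich in carboxylates. These beads probably carry hundreds of micromoles of such groups, against roughly 3 micromoles of dye in, say, 100 mL at 10 mg/L. Adsorption approaching equilibrium could therefore produce the whole curve, and irradiated dye alone cannot reveal it. Before changing the lamp or loading, I should run beads in darkness and irradiate catalyst-free beads, then extract bound dye with acidified ethanol, checking recovery on the dark beads. Substantial adsorption is likely, so for now the 80% means dye removed from solution, with the amount destroyed unknown.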